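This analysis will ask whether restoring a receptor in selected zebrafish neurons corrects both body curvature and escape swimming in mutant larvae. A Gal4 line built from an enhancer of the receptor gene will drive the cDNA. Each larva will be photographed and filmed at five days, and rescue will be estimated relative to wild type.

Incomplete rescue is usually blamed on coverage, dose or timing, which assumes a harmless driver. In Drosophila, drivers carrying Lgr3's own enhancer fragment R18A01 impair glue spreading themselves, masking its rescue while puparium shape recovers. This may or may not extend to fish, so we will first compare nonmutant, driver-only larvae with driver-free siblings on each outcome. If they match, the usual explanations will be pursued. If carriers show a defect, we will replace the driver with an unrelated, overlapping one that passes this comparison, and repeat the rescue.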